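Altered auditory feedback is meant to reveal whether speakers steer their vowels by ear. Software removes the small deviations from what they hear, and the experimenter asks whether corrections continue. However, much of the deviation can survive, probably because tracking and filtering are imperfect, so continued correction does not prove hearing irrelevant.

Movement research has a similar difficulty. To isolate unconscious adaptation, experimenters tell people to stop aiming deliberately on certain reaches. Some aiming probably continues, and is counted as unconscious learning. Both methods assign whatever survives an intervention to a second process, without establishing that the first has stopped.

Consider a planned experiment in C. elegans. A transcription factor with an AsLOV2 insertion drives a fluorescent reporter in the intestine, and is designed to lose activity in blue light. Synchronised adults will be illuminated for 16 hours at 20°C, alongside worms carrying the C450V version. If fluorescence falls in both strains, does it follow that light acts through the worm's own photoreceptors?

This argument also proceeds by elimination, and an incomplete elimination makes an effect seem independent of its real source. C450V stands where the software and the instruction stood, while the worm's photoreceptors are the second process that receives the credit. With 16 hours for differences to build up, a working switch could be dismissed as an artefact.

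The conclusion does not follow. In mammalian cells illuminated overnight, C450V can keep about twentyfold switching, against about 150-fold for wild type, possibly because flavin photoreduction signals without the cysteine. Evidence from other laboratories is mixed, and the behaviour in worms must be checked.

Unlike a person's intention to aim, the domain can be physically removed. Test the factor without AsLOV2 under identical lighting. If only the domain-bearing strains respond, residual switching is the likely explanation. Make Q513L as the first-choice dark-state control, and subtract gut autofluorescence using reporter-free worms. Accept it if its dark/light ratio is near one and its fluorescence resembles the unlit parent's.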